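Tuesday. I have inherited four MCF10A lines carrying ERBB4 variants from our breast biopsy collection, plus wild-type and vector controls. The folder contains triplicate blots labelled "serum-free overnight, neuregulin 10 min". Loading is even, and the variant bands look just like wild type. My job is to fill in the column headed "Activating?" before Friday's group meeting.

Typing "no" four times could dismiss real drivers, since a brief pulse after overnight starvation can hide their advantage. Friday's entries will read "undetermined". I need lysates from the conditions in which we test growth, so I'll plate sparsely, withdraw EGF the next day, leave the 10% serum in and harvest eight days later. Each line gets wells with and without continuous 50 ng/mL neuregulin-1β. I'm looking for phospho/total ERBB4 repeatedly above wild type in matching medium. I'll add S303F to check that my cultures can reveal a known activator.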